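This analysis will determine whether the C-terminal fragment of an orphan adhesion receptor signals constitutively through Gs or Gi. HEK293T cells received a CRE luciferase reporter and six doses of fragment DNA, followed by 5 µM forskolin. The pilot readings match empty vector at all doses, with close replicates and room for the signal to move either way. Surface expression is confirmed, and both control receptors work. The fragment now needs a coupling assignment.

We will record the pilot as no net change, because simultaneous Gs and Gi activity can cancel despite reporter headroom. We will repeat the titration at 0, 5 and 50 µM forskolin, adjusted after calibration, dividing luminescence by identically treated vector values. Low background favors Gs detection and high background favors Gi, so a reversal will suggest both. A rise above vector after pertussis toxin will support Gs, while suppression in Gαs/olf knockout cells with an adequate forskolin response will support Gi. We will report neither as detectable only if all conditions stay flat and controls work.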